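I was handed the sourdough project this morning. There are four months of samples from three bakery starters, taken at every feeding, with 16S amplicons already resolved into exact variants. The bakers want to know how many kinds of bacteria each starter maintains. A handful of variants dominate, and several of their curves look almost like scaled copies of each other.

My first thought is to collapse pairs whose ratio is just noise around a constant. But what else would produce that? Two species revived by the same flour on the same schedule could. And would a slowly wandering ratio prove separate cells? No, because two strains could each carry both variants, in unequal doses, and trade places gradually.

So the curves only give me a shortlist, which I'll draw up per starter using counts as well as proportions. What I really need is genomes. I'll classify each candidate, compute pairwise identity, download assemblies for those taxa and their neighbours, and record the best full-length hit per variant per assembly.

If both sit exactly at separate loci in one genome and track closely, I'll collapse them. If they belong to different taxa, with cross-hits far outside the usual 1% or so between copies, they stay apart. Near-identical pairs without a shared genome make my answer a range, since drafts often collapse repeats.

I don't know how often this misleads. I'll compare read ratios with copy ratios and look for feedings where one partner thrives alone.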